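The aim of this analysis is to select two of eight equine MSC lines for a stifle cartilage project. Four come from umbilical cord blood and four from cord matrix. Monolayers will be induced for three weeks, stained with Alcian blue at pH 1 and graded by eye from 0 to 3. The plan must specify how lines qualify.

Advancing the highest grades is the obvious rule, but equine cord matrix monolayers look as blue as cord blood monolayers while making far less cartilage matrix in 3D. Grades will therefore be descriptive, each accompanied by a note of whether the dye is inside or outside cells. All eight lines will be cultured in collagen sponges for 28 days with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, alongside controls without growth factors. The two with the greatest gain over controls in safranin O-positive matrix and type II collagen protein will be selected.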